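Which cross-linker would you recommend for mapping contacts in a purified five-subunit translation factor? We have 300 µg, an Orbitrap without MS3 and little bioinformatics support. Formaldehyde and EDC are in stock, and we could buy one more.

Buy DSBU. It cleaves in the mass spectrometer to give characteristic doublets in ordinary MS2 spectra, so you don't need MS3, and the free program MeroX analyses the data through a graphical interface. It mainly links lysines whose alpha carbons are within about 30 Å.

Exchange the complex into 20 mM HEPES pH 7.5 and 150 mM KCl at about 0.5 mg/mL, avoiding Tris and ammonium salts. Dissolve the DSBU in dry DMSO just before use, letting the vial warm before opening because moisture destroys it. Test 0.25, 0.5, 1 and 2 mM on 5 µg portions for 45 minutes at room temperature, then quench with 50 mM Tris. Choose the lowest dose that shifts most subunits into a complex-sized band on SDS-PAGE with little above it.

Run three reactions of 50 µg, then reduce, alkylate and digest with trypsin. Cross-linked peptides are scarce, so enrich them by peptide size exclusion or strong cation exchange tips if you can. Ask for a 90 to 120 minute gradient, stepped HCD at about 27, 30 and 33%, MS2 resolution of 30,000 and charge states 3 to 8.

Search against your five actual construct sequences, including tags, at 1% FDR, and keep links found in at least two replicates. You can display them in xiVIEW and check distances against any known subunit structures. A link shows proximity, but a missing link doesn't rule out a contact.

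I would spend another 60 µg on your EDC, which joins lysines to nearby acidic residues and gives complementary, tighter restraints. Start with 2 to 10 mM at pH 6.5 in MES for an hour, adding sulfo-NHS if you can borrow some, and search with pLink. Skip the formaldehyde, whose products are much harder to assign. At the 1% used on cells, it can also aggregate purified proteins, especially when they are concentrated, and give misleading contacts. If your facility already has a working BS3 pipeline, buy BS3 instead, since five proteins make an easy search and their help is worth more than cleavability.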